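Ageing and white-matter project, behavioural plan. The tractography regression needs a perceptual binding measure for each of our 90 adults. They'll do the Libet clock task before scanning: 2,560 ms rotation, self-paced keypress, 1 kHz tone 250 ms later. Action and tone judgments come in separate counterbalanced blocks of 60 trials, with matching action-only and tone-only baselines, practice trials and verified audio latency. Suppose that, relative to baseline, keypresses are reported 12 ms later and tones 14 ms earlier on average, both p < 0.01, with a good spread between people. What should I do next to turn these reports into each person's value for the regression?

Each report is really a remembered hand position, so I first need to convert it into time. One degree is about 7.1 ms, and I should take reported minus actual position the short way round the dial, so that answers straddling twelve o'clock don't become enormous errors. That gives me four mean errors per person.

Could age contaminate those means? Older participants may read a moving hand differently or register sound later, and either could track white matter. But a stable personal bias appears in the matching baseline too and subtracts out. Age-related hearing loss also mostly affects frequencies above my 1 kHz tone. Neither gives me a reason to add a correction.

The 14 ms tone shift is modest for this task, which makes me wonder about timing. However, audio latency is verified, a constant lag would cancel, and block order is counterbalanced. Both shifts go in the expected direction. But could they go that way if nothing moved in perception? A paired trial leaves two hand positions to remember, and even in separate blocks a person may sometimes report the wrong one. Doing so on 5% of trials moves each mean inward by 0.05 × 250, or 12.5 ms, almost exactly what I have. Single-event baselines offer no such mistake to subtract. If confusion rises with age, it could also track white matter and pass for a binding result.

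Individual trials carry the distinction, since confused reports should cluster around the other event's time. Trimming would miss some and might discard real, intermittent binding, so I'll keep them all. For each person I'll compare three fits: baseline distributions alone, a mixture with a wrong-event rate, and a causal-inference model in which the percepts draw together. Only then will I assign binding values, keeping the confusion rate as a separate measure and planning now to report the regression with and without those whom the mixture fits best.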